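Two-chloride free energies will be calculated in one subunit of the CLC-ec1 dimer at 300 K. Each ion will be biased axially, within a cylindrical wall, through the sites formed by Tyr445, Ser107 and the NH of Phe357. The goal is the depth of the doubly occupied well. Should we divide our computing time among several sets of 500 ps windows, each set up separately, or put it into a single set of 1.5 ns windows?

Sideways escape of the ions, the standard concern with an axial bias, is already prevented by the wall. The draft says nothing, however, about what lies behind the coordinating backbone. A neighbouring bond that rotates only occasionally can switch a site between tight and weak binding. Averaging over it takes many crossings per window, and tripling a run that sees hardly any is unlikely to supply them.

For these sites, that bond is Cα–Cβ of Phe357, measured by χ1. The two-ion state is a minimum near −160° and unstable near −70°, at least in the one force field for which this is known. A single longer set would probably still mix them arbitrarily, and could show little or no well.

Choose several sets, and use them to separate the rotamers. This side chain decides the ions' stability through its NH even while facing away from them.

1. Run one full set with χ1 held near −160° and another near −70°. Keep the restraint identical within each set, and verify that no window flips.
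2. Solve the two maps independently, and quote each well depth as conditional on its rotamer.
3. Use the remaining time for χ1 profiles with no ion, a central ion, an external ion and both. Place windows every 10° at 20 kcal/mol/rad², stiffening them if barriers go unsampled.
4. Start those profiles from both rotamers and require agreement. Then check that double occupancy favours the rotamer whose map stabilizes it.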